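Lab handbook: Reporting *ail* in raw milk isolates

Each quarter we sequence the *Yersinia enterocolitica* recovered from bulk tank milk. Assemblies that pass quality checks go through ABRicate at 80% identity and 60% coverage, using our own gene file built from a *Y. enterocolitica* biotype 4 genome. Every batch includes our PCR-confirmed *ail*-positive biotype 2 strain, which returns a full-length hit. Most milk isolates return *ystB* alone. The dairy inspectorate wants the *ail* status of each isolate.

1. Confirm that the search finds *ail* in a known carrier of the same species, because that is what gives a negative its meaning. Our biotype 2 strain shows this in every batch under identical settings.

2. Note where the reference comes from. With VFDB, these cutoffs can miss *ail* in every *Y. enterocolitica* carrier while still finding other virulence genes and *Y. pseudotuberculosis ail*. The likely cause is a divergent reference from another species, and such negatives need confirmation by annotation. Our file comes from *Y. enterocolitica* itself, so that cause is absent.

3. Accept the calls as they stand. With a matching reference and a passing control, there is no reason to lower the cutoffs or repeat the analysis. Finding *ystB* without *ail* is also an ordinary pattern, typical of biotype 1A.

4. Report isolates without a hit as *ail*-negative. Give the gene file version, thresholds and control result so that the inspectorate can judge the search. Do not call these isolates harmless, because *ail* alone cannot establish that.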